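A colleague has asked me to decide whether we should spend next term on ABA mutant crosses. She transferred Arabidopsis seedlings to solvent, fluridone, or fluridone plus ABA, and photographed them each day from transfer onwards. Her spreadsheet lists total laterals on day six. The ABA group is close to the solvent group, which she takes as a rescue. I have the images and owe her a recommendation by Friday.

Before judging a rescue, I need to know what required rescuing. Transfer to fluridone produces extra laterals on the established root, seemingly from a short-lived auxin increase, and a shortage on the root that grows later. A total near the control value could therefore come from a plant with both abnormalities intact. ABA can also inhibit lateral roots in its own right.

I will use the transfer photographs to fix each original tip position, then tally emerged laterals and measure length on both sides through the series, concentrating on days three and four. Each side gets compared across all three treatments. Full rescue means the upper count comes down to its solvent value and the lower count comes up to its own. Neither density nor new growth alone can demonstrate that.

The crosses should wait for this recount, an ABA-only control and a fluridone test on existing ABA mutants. If those mutants respond like wild type in both regions and ABA fails to restore the pattern, I will advise against the project.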